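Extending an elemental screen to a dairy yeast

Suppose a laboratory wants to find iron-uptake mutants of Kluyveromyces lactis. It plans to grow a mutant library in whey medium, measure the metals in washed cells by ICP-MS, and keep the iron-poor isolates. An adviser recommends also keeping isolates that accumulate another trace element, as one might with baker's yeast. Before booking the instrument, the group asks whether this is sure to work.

No, although it is worth a pilot. The element is molybdenum, and in laboratory Saccharomyces cerevisiae collected from nutrient-sufficient synthetic medium after the diauxic shift, it does reveal known uptake mutants. Loss of Fet3 or Ftr1 raises Mo as much as twofold without a significant change in iron, so selection on iron alone passes them over. Whether K. lactis in whey behaves similarly is unknown, and the strategy has yet to be compared with other routes to new mutants.

Proceed as follows.

1. Prepare deletions of the FET3, FTR1 and CTR1 counterparts, together with iron-limited wild type. Use respiring, nutrient-sufficient wild type as the reference.
2. Grow four cultures of each in the intended medium, and harvest at the intended stage. Ensure there is enough molybdate to quantify. The synthetic recipe for baker's yeast is supplemented with 0.52 μM.
3. Wash the cells four times in 1 μM EDTA at about pH 8, then four times in deionized water. Determine Mo, Fe and Cu, correcting for biomass and plate.
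4. See whether Mo rises in the mutants and iron-limited cells. This comparison decides whether the marker is usable, although it cannot explain the response. Do not require normal Fe and Cu, since either can fall even in baker's yeast under other conditions.
5. Screen the library against its median at a false discovery rate of 0.05. Select low Fe or low Cu, adding high Mo only if the pilot supports it.
6. Examine candidates for chelator sensitivity, induction of iron-starvation genes, and rescue by iron or copper. Test glycerol growth with and without the supplements. Weigh the results jointly, because mitochondrial defects can mimic iron starvation and uptake defects can impair respiration.

If the pilot shows no Mo response, work from Fe, Cu and the confirmation tests. If it shows a rise, pursue high-Mo isolates whatever their iron content.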